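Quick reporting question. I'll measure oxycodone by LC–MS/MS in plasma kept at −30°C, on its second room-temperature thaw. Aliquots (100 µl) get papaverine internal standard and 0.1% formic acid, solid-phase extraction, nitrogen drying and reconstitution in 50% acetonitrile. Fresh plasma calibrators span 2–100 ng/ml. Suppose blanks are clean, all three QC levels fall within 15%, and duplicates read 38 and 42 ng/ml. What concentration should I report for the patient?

The duplicates average 40 ng/ml, and each lies 5% from that mean, which is ordinary agreement for this assay. The value is well inside the calibrated range, and clean blanks and passing QCs support the run.

One consideration is that the patient's plasma has been frozen and thawed twice, whereas the calibrators are fresh, so storage losses would go uncorrected. A loss of roughly 15% would be needed to exceed normal assay tolerance. Oxycodone has no ester group for plasma esterases to cleave and is generally stable in frozen plasma and through a few thaws, so a loss of that size is unlikely.

Papaverine might also track oxycodone imperfectly through extraction, drying and ionisation. However, plasma calibrators taken through the same procedure absorb consistent differences, and only an unusual patient-specific matrix effect would shift the result appreciably. Nothing given suggests one. Shared processing also means that no further correction for recovery or reconstitution volume is needed.

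The concentration to report is 40 ng/ml plasma oxycodone, as the mean of duplicate measurements of 38 and 42 ng/ml.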